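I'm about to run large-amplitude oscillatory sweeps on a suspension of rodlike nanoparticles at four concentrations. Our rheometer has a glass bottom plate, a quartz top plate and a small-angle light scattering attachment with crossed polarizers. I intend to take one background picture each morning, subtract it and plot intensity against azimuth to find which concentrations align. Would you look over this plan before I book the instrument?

Replace the morning picture with a series covering one whole rotation of the empty bottom plate. A cell like yours can put streaks near 90° and 270° to the flow with nothing loaded, despite the crossed polarizers. They can show at one plate angle and disappear at another. Your single background could look perfect while the sample frames carry streaks that you would count as alignment.

1. Collect the series at the beam position, polarizer setting, exposure and gain you will use for the sweeps.
2. If you find streaks, try cleaning the optics or setting the plate at a clear angle. Collect the series again and repeat one suspension to see whether that helped.
3. If some remain, one option is to omit their sectors from your plots. Size the sectors from the empty-cell pictures, and use the same mask and scattering-vector band at all four concentrations.
4. State the omitted angles, because any particle scattering there goes with them.

Book the first session for the empty cell, and start the sweeps once you know which angles are usable.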